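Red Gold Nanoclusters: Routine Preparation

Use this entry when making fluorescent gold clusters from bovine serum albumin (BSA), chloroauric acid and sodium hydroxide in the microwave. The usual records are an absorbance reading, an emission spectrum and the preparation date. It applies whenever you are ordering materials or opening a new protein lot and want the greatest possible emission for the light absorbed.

1. Start with BSA of at least 98% purity, because lower purity costs the most brightness. For unsupplemented work, order it non-defatted. Although fat-free sounds better, bound fatty acids modestly improve emission.

2. Combine 1 mL each of 40 mg/mL BSA and 10 mM chloroauric acid for 90 seconds. Stir with 0.2 mL of 1 M NaOH for another 90 seconds, heat for 10 seconds at 150 W, and leave for 20 minutes. Fixed timing keeps batches comparable.

3. When yield is critical, use the defatted high-purity grade and add palmitic acid beforehand or immediately afterwards. Its mass should be 6 × BSA mass × 256/66,400, delivered from a 15 mg/mL ethanol stock. These six equivalents give roughly 25% more yield than defatted protein alone.

4. Confirm the dose on fresh portions containing 0, 1, 2 and 6 equivalents in equal ethanol, since this guidance rests on limited evidence.

5. Read dilute portions at matching ages, because brightness peaks around day four. Excite at 280 nm, integrate only the red band to exclude protein fluorescence, and divide by absorbance at 280 nm to rank their yields.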